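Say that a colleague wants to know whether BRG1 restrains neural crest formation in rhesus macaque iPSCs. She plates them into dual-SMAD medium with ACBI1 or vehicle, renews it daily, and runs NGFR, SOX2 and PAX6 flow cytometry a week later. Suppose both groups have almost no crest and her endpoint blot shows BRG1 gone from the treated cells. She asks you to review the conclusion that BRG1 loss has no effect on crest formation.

The conclusion goes beyond her schedule, which tests only dosing from induction onward. In human pluripotent cultures, that schedule can give no crest where an extra day of treatment beforehand does, and an endpoint blot cannot reveal the miss. Whether macaque cells behave this way needs checking. She should run vehicle, a day 0 start and a day −1 start together, dose through harvest, and count NGFR-positive cells lacking both SOX2 and PAX6. If she cannot fit in all three, she should repeat with 24 hours of pretreatment, continued dosing and matched vehicle.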